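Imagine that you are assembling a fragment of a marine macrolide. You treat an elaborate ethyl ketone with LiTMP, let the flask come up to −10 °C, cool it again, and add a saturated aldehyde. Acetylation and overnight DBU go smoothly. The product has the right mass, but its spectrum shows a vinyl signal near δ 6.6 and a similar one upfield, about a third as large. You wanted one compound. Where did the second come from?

A spectrum like this can originate before the aldehyde ever enters the flask. The smaller signal is probably the Z enone, and roughly a quarter Z is what you should anticipate when such an enolate gets warmer than −30 °C. Perhaps its geometry or aggregation changes, giving different aldol diastereomers that eliminate with different preferences. That mechanism remains unproven.

You have learned that E1cB favors the stable alkene, so you will want to add more DBU. Don't rely on it. Notice that cooling the flask again did not save you either.

Instead, start over with a thermocouple in the solution. Give the ketone two equivalents of LiTMP in THF for half an hour at −78 °C, then twenty minutes at just −50 °C. Go back to −78 °C for the aldehyde, pool your adducts, acetylate and eliminate. Now integrate the crude vinyl signals again, and verify E by the NOE from the α-methyl to the γ-protons. We know this behavior for only a few ketones, so test yours on a small scale, right through to the alkene.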